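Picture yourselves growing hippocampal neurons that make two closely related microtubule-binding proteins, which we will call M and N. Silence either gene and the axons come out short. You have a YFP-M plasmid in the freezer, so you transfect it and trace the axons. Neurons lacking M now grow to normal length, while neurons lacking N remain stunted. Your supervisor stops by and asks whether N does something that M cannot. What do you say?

You say that you don't know yet, because you have only asked YFP-M. Now, you will object that it rescued its own knockdown perfectly. But suppose M's job needs only part of its activity, while covering for N takes nearly all of it. A protein weakened by YFP would pass the first test and fail the second.

So take the tag off. Make silencing-resistant M and N, and let each plasmid produce its fluorescent marker separately. Give each knockdown empty vector, M, N or the fusion. Blot to compare doses, and measure axons against both unrescued and normal neurons.

If plain M restores the axons that lack N, it can substitute at that level. If it fails despite good expression and self-rescue, while N succeeds, you have evidence that N is special for axon length. Branching, or N replacing M, is another question.

The evidence for this trap is narrow, and often the two forms will agree. You find out for your protein by running them side by side.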